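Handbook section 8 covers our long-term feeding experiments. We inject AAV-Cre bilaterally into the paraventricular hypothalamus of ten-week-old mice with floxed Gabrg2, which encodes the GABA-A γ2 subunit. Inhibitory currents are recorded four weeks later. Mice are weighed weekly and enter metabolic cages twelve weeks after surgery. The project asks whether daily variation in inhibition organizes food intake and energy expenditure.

1. Stain for cleaved caspase-3 and count neurons independently of the reporter at weeks four, eight and twelve. Cells that initially look disinhibited can die later, making obesity a lesion effect.
2. Include Cre-injected wild types to expose vector toxicity.
3. Test rhythmicity by combining floxed Gabrg2 with a Cre-activated constitutive copy, because this preserves inhibition. Inject adults to avoid developmental compensation.
4. Verify constant, near-normal protein, persistent currents without day–night differences, and endpoint survival. Degeneration evidence is largely qualitative, so establish the timing in our mice.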